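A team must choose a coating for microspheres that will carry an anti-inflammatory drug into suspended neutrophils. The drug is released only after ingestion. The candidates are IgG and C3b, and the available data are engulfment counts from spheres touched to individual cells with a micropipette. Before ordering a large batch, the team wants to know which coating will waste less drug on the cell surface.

Choose the coating by how much cell-associated fluorescence survives external quenching after free mixing. Pipette counts reflect imposed contact, under which C3b can match IgG despite leaving more particles outside in suspension.

Suppose that spheres bearing an Atto647 oligonucleotide are shaken with cells, at matched coating densities below the uptake plateau. An average cell ends up with I spheres inside and E outside, each of brightness b. Chill and split the sample. The untreated half has a background-subtracted mean, over all neutrophils, of

U = b(I + E).

In the other half, a complementary quencher strand reaches only exposed spheres, dimming them to a fraction r, which is measured on free spheres. Therefore,

Q = b(I + rE).

Writing f = I/(I + E) gives Q/U = f + r(1 − f), so

f = (Q/U − r)/(1 − r).

The share of associated drug stranded outside is 1 − f, so prefer the coating with higher f within donors. The derivation requires means, because percent-positive cells do not scale with sphere number. It also assumes that ingestion leaves b unchanged. Confirm sphere location by confocal imaging before ordering.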